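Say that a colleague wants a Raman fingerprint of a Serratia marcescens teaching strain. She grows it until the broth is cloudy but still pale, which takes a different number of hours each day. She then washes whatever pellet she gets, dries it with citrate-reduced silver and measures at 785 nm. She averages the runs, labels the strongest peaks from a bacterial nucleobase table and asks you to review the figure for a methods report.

The labels need support before the figure goes in. They assume that washed cells from pale broth give nucleobase bands, but pigment can dominate such preparations. In Pseudomonas aeruginosa, pyocyanin can do so at 6 hours while contributing almost nothing at 3 hours or in a blue-green 24-hour culture. Whether Serratia's red pigment, prodigiosin, does anything similar has to be checked. Her variable harvests also mean that the average could mix different patterns.

The most useful change is to control culture age and density. She should start at OD 0.15, sample at 3, 6 and 24 hours on three separate days, and set every sample to OD 0.3 before pelleting it.

As a starting preparation, she can spin 1 mL for 3 minutes at 9,000 × g and give it three water washes, since residual medium resembles bacterial signal. The pellet goes into 80 µL of colloid. Within 10 minutes she should place 10 µL drops on aluminium foil, leave them to air dry for 90–180 minutes, and measure the ring with a spot roughly 60 µm across.

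Each run also needs blank colloid, a prodigiosin standard and a last-wash control. For the control, she should pass the final wash through a 0.22 µm filter, mix 60 µL with 80 µL of colloid and dry it like the cells.

A pigment pattern confined to the cell spots should be described as cell-associated. One that also turns up in the wash calls for more washing and another measurement. If no harvest shows it, she should move on to nucleobase standards on the same colloid, making no claim that pigment production is absent.

I would ask her to select the harvest time that repeats best across days, average only those samples, and redraw the figure with that time, the density and labels based on whole-pattern matches to her standards.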